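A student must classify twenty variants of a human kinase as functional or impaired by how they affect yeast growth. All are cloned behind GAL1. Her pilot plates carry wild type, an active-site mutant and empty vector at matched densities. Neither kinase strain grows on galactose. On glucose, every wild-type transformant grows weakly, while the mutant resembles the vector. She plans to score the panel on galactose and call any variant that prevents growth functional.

**1. What would her rule say about the active-site mutant?**

It would call that mutant functional, and it could mislabel impaired variants too. Full induction may supply so much protein that slight residual activity stops growth. Equal failure on galactose does not establish equal activity.

**2. How should she classify the panel?**

She should score it on glucose, where promoter leak apparently supplies enough wild-type kinase to separate her controls. Using fresh transformants kept in selective glucose medium, she should spot 4 µL of fivefold dilutions from an OD600 of 1.0 on both sugars, with all three controls. After three to five days at 30°C, variants that outgrow wild type on glucose are candidates for impairment. A gain of k steps means about 5^k-fold better growth.

**3. What must she check before reporting?**

She needs independent transformants, because glucose no longer verifies loading, and blots after short induction, because unstable variants also permit growth. Residual activity is only an inference until she tests it, for example with an in vitro kinase assay.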